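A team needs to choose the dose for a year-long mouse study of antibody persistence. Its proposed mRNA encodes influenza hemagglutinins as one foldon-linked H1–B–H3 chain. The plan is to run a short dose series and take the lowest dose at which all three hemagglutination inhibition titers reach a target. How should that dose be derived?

B hemagglutinin sits behind another antigen here. That placement can depress mouse titers against B, and sometimes its neighbor, despite foldons and long linkers. This is known for one Victoria strain and is a risk with these partners.

Each strain needs some minimum dose, so the study dose is max(dose for B, dose for H3, dose for H1). One component weakened by position could therefore set the whole dose, and titrating a single construct would not reveal why.

Rebuild as B–H3–H1, measure all three dose responses, and take the maximum from those.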